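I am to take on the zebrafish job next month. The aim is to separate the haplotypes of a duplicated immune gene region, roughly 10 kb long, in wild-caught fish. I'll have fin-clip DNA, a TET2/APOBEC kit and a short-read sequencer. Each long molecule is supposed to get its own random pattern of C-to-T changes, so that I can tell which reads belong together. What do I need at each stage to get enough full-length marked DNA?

I'll start with the marks. I copy the region by PCR using dCTP and 5-methyl-dCTP at 1:1, which methylates about 40–60% of the cytosines at random. Before going further I save some unconverted material for sequencing, since I'll need it to put the original bases back. TET2 then protects the methylated positions, and APOBEC has to deaminate all the remaining ones. Bisulfite marking is workable to about 5 kb, so the enzyme kit suits this job.

At that point the pattern is fixed, and my instinct would be to return the methylated nucleotide to the freezer. That is the mistake to avoid. With standard dNTPs, converted molecules of around 10 kb amplify poorly or not at all, whereas with 5-methyl-dCTP they amplify efficiently. I could easily misread a blank lane as ruined DNA and waste more fin clips. So it goes into the later PCR as well. It still pairs with G, so it won't erase the pattern.

That reaction also needs nested primers at sites that mostly escape conversion on one strand, and a long-range polymerase that both reads uracil and incorporates the modified nucleotide. I'll try 1:1 again, simply as a starting point, because the best ratio here isn't known.

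How far can I rely on this in fish? It comes from a passing observation at a single human region, with no known mechanism or measured gain. I'll divide one converted sample in two and amplify with and without the additive, keeping total cytosine nucleotide, magnesium and cycling the same. Then I'll compare full-length bands on a gel. I should also remember that its effect on fidelity is open, and that the artificial methylation matters for any methylation-sensitive library step.

Two blank lanes will send me back to template integrity, primers and polymerase. Otherwise I'll keep the additive if it gives more 10 kb product, and drop it if the plain mix does at least as well.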